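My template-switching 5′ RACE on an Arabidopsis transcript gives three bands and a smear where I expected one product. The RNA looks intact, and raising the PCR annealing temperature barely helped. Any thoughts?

My best bet is that you have the real end mixed with truncated cDNAs and some background. Truncated products carry perfect sites for both primers, so hotter annealing won't remove them. Some bands could also be real, since many Arabidopsis genes have several start sites.

The quickest way to sort this out is a nested PCR. Dilute the first product 1:100 and run 15 to 20 cycles with a gene-specific primer 50 to 100 nt closer to the 5′ end. Bands from your transcript will shrink by that distance, while off-target bands should disappear. Include reactions with each primer alone, and one from an RT without switching oligo. Clone the surviving bands and sequence eight to ten colonies each.

Truncations arise when the RT switches at a pause or RNA break, or when the oligo invades the cDNA. Suspect invasion if the transcript is G-rich just upstream of the junction. Heat the RNA, primer and dNTPs at 70°C for five minutes and chill, then repeat with about 1 µg of DNase-treated RNA and a gene-specific RT primer 300 to 500 nt from the expected end. Try 50°C if your enzyme switches well there.

If the adapter primer alone gives the smear, leftover switching oligo or oligo concatemers are likely responsible. Clean up the cDNA, use a 5′-biotinylated oligo, cut the adapter primer about fivefold and drop a few cycles.

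Real starts often show an extra G between the oligo sequence and the transcript that isn't in the genome, because the RT copies the cap. Compare those ends with TAIR annotations and published start-site data, and check the sequences for alternative splicing or a paralog. Don't assume that the brightest band is the main start, because PCR favors short products.

If the ends remain ambiguous, use cap-dependent RLM-RACE, which selects against both broken RNA and incomplete cDNA.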